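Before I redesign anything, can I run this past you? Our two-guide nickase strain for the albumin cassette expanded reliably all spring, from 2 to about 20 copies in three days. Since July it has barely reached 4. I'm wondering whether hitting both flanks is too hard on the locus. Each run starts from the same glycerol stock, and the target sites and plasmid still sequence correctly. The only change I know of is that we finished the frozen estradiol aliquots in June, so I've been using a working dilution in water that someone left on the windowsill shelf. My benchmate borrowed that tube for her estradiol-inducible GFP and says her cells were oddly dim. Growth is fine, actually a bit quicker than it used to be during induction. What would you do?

Replace the estradiol before redesigning anything. The timing, your benchmate's dim GFP and the faster growth all point to weak induction, and both guides worked well all spring. Estradiol is poorly soluble in water and can be lost to precipitation, tube walls and sunlight.

Make a fresh 10 mM stock in ethanol, store aliquots in the dark at minus 20 °C, and dilute into medium on the day to your spring concentration. Run fresh, old and vehicle-only cultures for three days, with her GFP strain alongside for an overnight answer.

I expect you'll be back near 20 copies. If GFP recovers but expansion doesn't, check nickase induction by western and retransform the parent if it's weak. Then discard the windowsill tube, and tell anyone else who used it.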